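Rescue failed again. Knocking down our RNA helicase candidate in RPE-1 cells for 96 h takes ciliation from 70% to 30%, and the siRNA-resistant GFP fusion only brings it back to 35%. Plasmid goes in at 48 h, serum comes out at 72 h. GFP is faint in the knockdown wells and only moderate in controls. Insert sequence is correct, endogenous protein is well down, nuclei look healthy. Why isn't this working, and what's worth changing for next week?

My best bet is that the rescue arrives too late. Faint GFP in the knockdown wells suggests that losing the helicase has already impaired translation or RNA processing, so the cells can't make the replacement. They also get only 24 hours before starvation.

Next week, transfect the plasmid 24 hours before the siRNA, include GFP alone, and score cilia in GFP-positive cells of similar brightness. If expression fades too soon, make a stable lentiviral pool, ideally inducible.

Alongside that, put GFP alone into control and knockdown cells on your old schedule. If it also dims, the problem is general expression or uptake, and a short puromycin pulse will show whether translation is down. In that case cilia loss may be secondary, so test whether a cycloheximide dose giving similar inhibition reproduces it.

If only the fusion dims, the siRNA is probably still targeting it. Check that your silent changes cover every siRNA if you use a pool, or switch to one against the 3′ UTR.

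If early, good expression still doesn't rescue, suspect the tag or an off-target effect. Try untagged helicase with a separate fluorescent marker, and see whether two independent siRNAs reproduce the phenotype.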